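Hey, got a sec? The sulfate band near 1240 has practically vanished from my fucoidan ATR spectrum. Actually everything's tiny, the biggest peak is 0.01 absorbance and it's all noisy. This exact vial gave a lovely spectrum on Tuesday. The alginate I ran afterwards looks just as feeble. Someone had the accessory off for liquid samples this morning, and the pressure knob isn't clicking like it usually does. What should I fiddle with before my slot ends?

Start with the pressure clamp, because it almost certainly isn't pressing your powder against the crystal. ATR only samples the first micron or two, so poor contact shrinks every band. With alginate equally weak and the click missing, there's no reason to suspect your fucoidan.

Check that the arm is locked in position over the crystal and that the solids tip is back on, since it may have been removed or swapped for the liquid work. Take off any liquid cover or retainer. If the clamp has a height adjustment, it may have been left too high. Then cover the crystal with a small mound of fine powder and tighten while watching the live spectrum. The peaks should jump as the tip bears down. Don't force it if it won't click, as that click is usually the torque limiter protecting the crystal.

If that doesn't fix it, clean the crystal, take a fresh background and run a drop of isopropanol, which needs no pressure. A strong spectrum confirms that the optics are fine and the clamp is at fault. A weak or noisy one points to a badly seated accessory or top plate, so reseat it, check that the software has the right accessory selected, and compare the energy with its usual value. Also check that nobody swapped in a germanium plate, which gives weaker bands. Take a new background after any change.

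If the clamp won't cooperate in time, dissolve a little fucoidan in water at about 10 mg/mL and dry a few microliters on the crystal under gentle nitrogen. The film makes its own contact and should show the sulfate band, though intensities won't compare directly with Tuesday's powder. Stick to powder if the crystal is ZnSe and your sample is acidic, and let the instrument's keeper know about the knob.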